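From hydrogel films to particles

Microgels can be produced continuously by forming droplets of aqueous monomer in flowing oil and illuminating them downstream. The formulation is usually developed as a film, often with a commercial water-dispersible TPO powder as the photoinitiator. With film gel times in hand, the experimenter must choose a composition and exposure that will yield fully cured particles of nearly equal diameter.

Choose the lowest powder loading that gels reliably, screening downward in tenfold steps. Such powders are mostly surfactant, which lowers interfacial tension, so a loading of 0.1 wt% that suits films can make droplets jet unevenly. Obtain the cure through concentration and time instead. With 25 wt% monomer, 0.001 wt% powder can suffice given about 20 minutes of UV; allow at least ten film gel times. Evidence across monomers and devices is limited, so verify size spread by microscopy and conversion by FTIR, and extend illumination before increasing the powder.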